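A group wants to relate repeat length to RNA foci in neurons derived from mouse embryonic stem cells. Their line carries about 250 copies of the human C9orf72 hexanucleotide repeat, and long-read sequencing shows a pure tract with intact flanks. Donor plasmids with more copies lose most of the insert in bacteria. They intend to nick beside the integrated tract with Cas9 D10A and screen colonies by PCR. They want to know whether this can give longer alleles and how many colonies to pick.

Nicking is the usual cautious choice because it spares the flanks, but at some repeats it may yield no expansions. At the FXN and TCF4 triplet repeats, an adjacent double-strand break from wild-type Cas9 is the better starting point.

The choice follows from how each colony gets its allele. Its founding cell repairs the lesion and keeps, gains or loses repeats, with odds that depend on the motif. This tract is C9orf72, where nicks give several gains per loss and cuts often cause contractions and deletions. The group should therefore nick as planned.

If each colony independently has probability p of expansion, n colonies all lack one with probability (1−p)^n. Setting that to 0.05 gives n = ln(0.05)/ln(1−p), the number needed for a 95% chance of success. An assumed p of 3% requires about 100 colonies, and 1% requires about 300.

Results differ between labs, so they should estimate p from their first plate, alongside untreated subclones, and confirm longer PCR products by long-read sequencing.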